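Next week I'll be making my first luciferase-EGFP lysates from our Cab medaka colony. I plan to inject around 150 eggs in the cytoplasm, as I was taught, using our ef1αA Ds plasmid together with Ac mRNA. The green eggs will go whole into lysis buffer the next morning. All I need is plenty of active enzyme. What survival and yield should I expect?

Aim the needle at the yolk instead. With this strain and mixture, expect about 3.5 times as much luciferase activity per unit of total protein as your present plan would give. Of 150 eggs, roughly 105 should reach harvest, against roughly 120 with cytoplasmic injection, so the gain easily outweighs the losses.

The technique you learned gives the stronger signal in the embryo's own cells, but you are extracting the entire egg. Expect the green to lie mainly in the yolk. The additional activity probably comes from protein outside the embryo proper.

Make the mixture 10 ng/µL in plasmid and 100 ng/µL in Ac mRNA. Inject 2–4 nL at the one-cell stage, hold the eggs at 28°C, and lyse the fluorescent ones whole one day after fertilization.

For your first few clutches, give some siblings an equal volume in the cytoplasm and leave others uninjected. Most survivors will glow either way, so counting green eggs won't reveal the difference. Subtract background, divide total activity by the number injected, and keep the yolk route if it comes out ahead.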